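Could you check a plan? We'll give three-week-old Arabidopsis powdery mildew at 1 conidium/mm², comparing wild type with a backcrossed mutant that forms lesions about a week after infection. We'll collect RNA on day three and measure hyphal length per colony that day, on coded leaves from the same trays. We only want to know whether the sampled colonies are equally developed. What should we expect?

Observer bias is the usual worry when tracing hyphae, but your coded leaves take care of it. You are also stopping before a slow response unfolds, which misleads when an early reading is taken as a verdict on eventual ability. With late-lesioning mutants, sparse, early scoring can miss resistance that shows in day-seven counts per leaf area after heavy inoculation, probably because the tissue has yet to die.

Your mutant may well have such resistance. However, you are asking about colonies on day three, at the very density used for the RNA, and nothing that happens later or under more spores can change those.

Expect similar lengths if the mutation acts only late. Shorter hyphae would point to an earlier effect, which is just what you need to know. Go ahead at 1 conidium/mm² and measure on day three.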